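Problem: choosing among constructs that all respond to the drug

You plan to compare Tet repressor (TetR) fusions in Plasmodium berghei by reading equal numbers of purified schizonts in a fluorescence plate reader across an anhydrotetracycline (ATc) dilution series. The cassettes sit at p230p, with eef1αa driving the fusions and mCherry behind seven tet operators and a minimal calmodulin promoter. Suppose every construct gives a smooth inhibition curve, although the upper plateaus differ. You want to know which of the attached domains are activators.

Diagnosis: The curves show that ATc releases each fusion from the operators. They do not show which part of it produces the signal, however many doses you include. In these schizonts, TetR without any activation domain can give about as much fluorescence as a repressible fusion, and reading them in bulk does not remove that contribution. Subtracting a no-operator well will not correct it either, because it is not operator-independent leak.

Remedy: Make a single-copy TetR-only line with the same locus, driving promoter and reporter, and clone it by limiting dilution. Put it on every plate at the same schizont number as the fusions, along with wild-type, no-operator and constitutive reporter controls. Keep the readings on a common fluorescence scale, since setting each curve's top to 100% erases the difference you need. Compare each fusion's drug-free mean with the drug-free TetR-only mean across three independent experiments.

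Decision: Mark domains that only match the control as unproven, because their fusions could be active but less abundant. Call activators those whose drug-free signal is significantly above TetR alone.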